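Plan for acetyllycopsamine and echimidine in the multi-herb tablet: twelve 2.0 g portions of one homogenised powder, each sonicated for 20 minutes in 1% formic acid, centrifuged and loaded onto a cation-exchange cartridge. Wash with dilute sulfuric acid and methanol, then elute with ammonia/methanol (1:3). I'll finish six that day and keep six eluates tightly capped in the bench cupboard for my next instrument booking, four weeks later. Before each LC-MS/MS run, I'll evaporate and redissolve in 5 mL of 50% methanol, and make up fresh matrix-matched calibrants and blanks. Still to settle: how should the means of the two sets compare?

Both analytes are esters, and the stored portions will wait in the elution solvent. Assuming concentrated aqueous ammonia, the 1:3 mixture contains roughly 3 M ammonia in wet methanol, with perhaps millimolar hydroxide and methoxide. The alkaloids are probably micromolar or lower, so the base cannot run out, and tight caps keep it in. Hydrolysis, methanolysis and ammonolysis are all available.

A rough rate constant of 0.01 to 0.1 per molar per second for an ordinary acetate, with millimolar base, gives a half-life of about 2 to 20 hours. Prompt processing allows little reaction, but four weeks is about 670 hours. Keeping losses below 10% would require a half-life of six months, and even a half-life of one week would leave only 6%.

Acetyllycopsamine should therefore lose its exposed acetate, forming lycopsamine, which can be cleaved further towards retronecine. Echimidine's conjugated, hindered angelate is much more resistant. Its other ester is also crowded, although activated by a neighbouring hydroxyl, so slower but appreciable loss is plausible. Fresh calibrants and blanks will look normal because they have not shared this exposure.

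The stored set should give a much lower acetyllycopsamine mean, possibly below quantification. Echimidine will probably be lower too, by a smaller amount that needs measuring. All twelve eluates should be evaporated on the day of extraction, with six stored dry at −20°C or below and redissolved before the booking. Spiked extracts stored alongside them would confirm stability.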